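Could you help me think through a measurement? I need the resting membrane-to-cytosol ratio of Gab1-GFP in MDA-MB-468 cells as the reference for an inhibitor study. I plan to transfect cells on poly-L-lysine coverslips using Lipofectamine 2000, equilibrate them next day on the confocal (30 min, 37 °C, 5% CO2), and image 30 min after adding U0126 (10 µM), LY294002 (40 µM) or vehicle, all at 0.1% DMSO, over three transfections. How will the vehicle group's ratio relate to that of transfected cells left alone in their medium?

The vehicle and untouched cells share the coating, transfection, expression time and imaging conditions. They differ only in exposure to 0.1% DMSO and in the act of adding it, so any gap between their ratios must come from one of these.

DMSO can disorder membranes and alter signalling, which could in principle displace Gab1. However, 0.1% is about 14 mM, and appreciable effects on bilayers generally require concentrations of a few percent or more. DMSO also crosses membranes quickly, so the small osmotic disturbance should have faded well before 30 minutes. Gab1 is recruited through binding of its PH domain to PIP3 and through Grb2-mediated association with EGFR. MDA-MB-468 cells lack PTEN and strongly overexpress EGFR, which favours sustained recruitment. Shifting the ratio noticeably would require a substantial change in those signals, and this dose is unlikely to produce one. Any small solvent effect would also be shared by the inhibitor groups, since their DMSO is matched.

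The addition itself could matter if it involved replacing the medium, because fresh serum or cooling can change signalling, and that would not cancel against untouched cells. Nothing in the plan requires such an exchange, however. A small, warm addition premixed in the cells' own medium causes little disturbance, and 30 minutes allows brief mechanical responses to subside. The untouched cells should simply be imaged after the same total time on the stage.

The vehicle group's ratio should therefore be essentially the same as that of transfected cells left alone, with any difference lost in the cell-to-cell scatter. Both should show some resting membrane enrichment of Gab1-GFP. The vehicle group is a sound measure of the resting ratio and the right reference for U0126 and LY294002.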